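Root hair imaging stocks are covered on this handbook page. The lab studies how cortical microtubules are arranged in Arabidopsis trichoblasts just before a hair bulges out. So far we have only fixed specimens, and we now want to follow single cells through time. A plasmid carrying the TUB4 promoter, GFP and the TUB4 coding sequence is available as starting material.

Most people would transform the plasmid unchanged, but that fusion labels shoot microtubules and leaves roots diffusely fluorescent.

1. Mutate tubulin residue Thr166 to alanine first, because this lets the fusion incorporate well in roots. Aspartate at that position gives no improvement.
2. Retain the TUB4 promoter, since 35S-driven expression weakens seedlings.
3. Judge about ten lines by their trichoblasts, as shoot filaments say little about roots.
4. Measure root growth alongside untransformed plants, because the absence of defects has only been reported qualitatively.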